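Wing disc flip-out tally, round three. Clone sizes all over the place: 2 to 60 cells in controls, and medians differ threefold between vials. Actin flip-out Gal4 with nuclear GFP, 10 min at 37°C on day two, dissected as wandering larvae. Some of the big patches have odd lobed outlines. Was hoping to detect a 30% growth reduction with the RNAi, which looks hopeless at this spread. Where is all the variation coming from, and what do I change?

Most of the spread is probably merged clones (the lobed patches) plus uneven age at induction and dissection. Changes for round four:

- I'll titrate the shock to 5, 6 and 8 minutes in a 37°C water bath, aiming for a few well-separated clones per disc. If the lobed giants vanish, it was merging.
- I'll collect eggs for 2 to 4 hours and put 50 larvae in each vial, since crowding shifts development.
- I'll shock at 72 hours after laying and dissect exactly 48 hours later. Wandering is too loose an endpoint, given that one extra division doubles size.
- I'll score only the pouch and compare per-disc means of log cell number across several vials, shocking controls alongside.

If it's still too noisy, I'll try en-Gal4 and compare posterior to anterior area.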